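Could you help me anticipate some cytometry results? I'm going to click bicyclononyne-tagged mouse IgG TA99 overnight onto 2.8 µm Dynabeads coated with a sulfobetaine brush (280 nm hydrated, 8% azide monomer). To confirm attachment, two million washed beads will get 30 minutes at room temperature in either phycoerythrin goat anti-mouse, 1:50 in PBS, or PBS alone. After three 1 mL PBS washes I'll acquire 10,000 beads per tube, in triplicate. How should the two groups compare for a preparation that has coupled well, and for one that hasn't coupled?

The PBS-only beads measure autofluorescence, so any increase in the stained tubes represents retained phycoerythrin conjugate. One question is whether that conjugate could stick to the coating without TA99, since a PBS control would not reveal this. To mimic good coupling, it would have to remain in amounts comparable to specific binding after three washes. A thick, hydrated sulfobetaine brush strongly resists protein adsorption, and 8% azide monomer leaves it overwhelmingly zwitterionic. The secondary also has no strained alkyne with which to react. A slight background shift is plausible, but a large one is unlikely. The same surface properties make substantial retention of unclicked TA99 unlikely.

The brush might also keep the bulky conjugate from reaching buried TA99. However, an IgG is itself large and should couple mainly near the outer surface, where it is accessible. Roughly a few thousand phycoerythrin molecules per bead should be distinguishable from Dynabead autofluorescence, while a 2.8 µm bead has room for something like a hundred thousand IgGs. Incomplete access could reduce the signal, but should not hide a good preparation.

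A well-coupled preparation should therefore show a clear shift of essentially the whole singlet bead population in the phycoerythrin channel, with a median roughly tenfold or more above the PBS-only beads, depending on loading and instrument settings. An uncoupled preparation should give stained and PBS-only histograms that largely overlap, with at most a small shift. A strong shift can reasonably be read as attached TA99, although it does not establish antigen-binding activity. If the shift is only marginal, staining brush-coated beads that never received TA99 will distinguish poor coupling from background.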